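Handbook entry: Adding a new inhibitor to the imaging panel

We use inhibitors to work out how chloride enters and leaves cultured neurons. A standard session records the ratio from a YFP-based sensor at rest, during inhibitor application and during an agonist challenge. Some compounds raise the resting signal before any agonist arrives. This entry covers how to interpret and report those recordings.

1. Repeat the application with external chloride reduced to about 8 mM by gluconate substitution. This removes the inward gradient, so a rise that vanishes supports real entry. Persistence suggests acid quenching or optical interference. Add a pH indicator, since substitution can itself shift pH.
2. Record inhibitor, agonist and both together in current clamp. A blocker can depolarize neurons and draw chloride through unblocked routes, so assuming a pH artifact may discard a real effect. Ten millivolts raises the passive chloride level by about half.
3. Obtain resting and chloride reversal potentials with gramicidin patches. Passive entry requires a voltage positive to reversal, which immature neurons may never reach.
4. Apply 20 mM potassium for one minute to see whether depolarization mimics the rise. Potassium also slows extrusion by KCC2, so this is only supporting evidence.
5. Report baseline shift, evoked peak and recovery separately, using tetrodotoxin and matched vehicle. Measure peaks from the settled drug baseline, and compare several inhibitors because none is specific.

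Evidence for the voltage mechanism is limited. Test it by applying the inhibitor under voltage clamp.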